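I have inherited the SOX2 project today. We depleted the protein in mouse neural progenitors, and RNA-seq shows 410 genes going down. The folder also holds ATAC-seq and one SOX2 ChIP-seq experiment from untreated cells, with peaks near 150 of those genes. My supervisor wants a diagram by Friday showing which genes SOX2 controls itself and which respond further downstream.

Subtraction would give me 260 downstream genes, but ChIP can overlook occupied sites. For SOX2, those lie mainly in closed chromatin, although whether they regulate anything is largely untested.

So I need three boxes. I'll scan all 410 promoters for the motif, continuing past the start site. A peak over a motif means likely direct, and having neither means likely indirect. A motif alone means possibly direct, with binding unconfirmed, since short motifs also arise by chance. Proximal motifs and known SOX2 pathways get priority.

Next I'll find another good ChIP dataset from these cells. It may rescue many candidates, but those negative twice stay in their box. I'll also check how many independently mapped sites our peaks recover, comparing ATAC signal and start-site distance between hits and misses.

Settling a candidate takes a test free of crosslinking and antibodies. I could mutate its motif and measure expression. Where the motif has adjacent pyrimidines, I could instead test occupancy by comparing UV damage in cells and naked DNA, using CPD-seq with targeted capture. Until then, those arrows stay dashed.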